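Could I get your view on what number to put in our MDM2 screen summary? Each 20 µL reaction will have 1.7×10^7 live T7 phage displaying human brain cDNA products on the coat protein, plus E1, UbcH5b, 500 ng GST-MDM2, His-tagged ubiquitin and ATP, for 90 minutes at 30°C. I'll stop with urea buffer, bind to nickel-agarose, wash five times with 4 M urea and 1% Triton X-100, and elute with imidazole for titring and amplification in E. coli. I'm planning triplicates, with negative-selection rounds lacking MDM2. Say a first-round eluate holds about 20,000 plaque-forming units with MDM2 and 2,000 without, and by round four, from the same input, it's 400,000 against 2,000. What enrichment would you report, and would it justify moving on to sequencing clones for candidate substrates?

Let's put the recoveries up first. From 1.7×10^7 phage, round one returns about 0.12% with MDM2 and 0.012% without. Round four returns about 2.4%, with the background unchanged.

Could the urea distort our counts by killing phage? T7 is robust and tolerates these sorts of washes, and both arms get the same treatment. Losses would have to differ greatly between arms, and increasingly across rounds, to manufacture this pattern.

Could we be collecting nickel binders, or phage whose ordinary coat protein gets ubiquitinated? Nickel binders would raise the no-MDM2 count as well, and it stays flat. Modification of the shared capsid could contribute to the first-round signal, but it gives no particular clone an advantage, so it wouldn't explain a twentyfold rise in recovery.

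We might also carry over phage that simply bind autoubiquitinated GST-MDM2. Five washes in 4 M urea and Triton should remove most noncovalent passengers, so a few tight binders are a matter for clone validation and are unlikely to dominate.

So we report 10-fold enrichment over the no-MDM2 control in round one and 200-fold in round four, a 20-fold improvement across selection, with the titres alongside. That justifies sequencing. We keep in-frame coding inserts, group duplicates, and retest individual clones with and without MDM2. We call them candidate substrates until direct ubiquitination of the proteins is shown.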